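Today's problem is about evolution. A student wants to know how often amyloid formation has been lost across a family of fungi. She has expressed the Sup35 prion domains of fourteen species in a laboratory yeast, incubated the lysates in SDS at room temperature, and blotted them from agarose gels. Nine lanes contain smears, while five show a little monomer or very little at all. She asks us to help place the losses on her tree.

Notice that every one of those unfamiliar domains was run without heating. A very resistant amyloid can fail to enter the gel that way and give a smear only after boiling. Some of her supposed losses could be her sturdiest amyloids, and each wrong call could put an imaginary event on the tree.

So we send her back to the bench. She spins fresh lysates at just 1,600 g for ten minutes, keeping big aggregates in suspension. She adds Tris-acetate-EDTA buffer with glycerol, reaching 1% SDS and 50 mM DTT. Now comes the step that matters most. Every sample goes into two tubes, one boiled and one left at room temperature, for seven minutes each. She runs them as neighbors on 1.8% agarose with 0.1% SDS and transfers everything, wells included. She also loads a soluble control and a heat-sensitive amyloid, which must collapse when boiled.

How does she read the pairs? A smear in either lane earns a positive. If boiling removes it, that indicates ordinary amyloid, which is why she needs the unheated tube. If boiling spares it or reveals it, that indicates heat-resistant amyloid. Do not make collapse a requirement. Two lanes with only monomer mean nothing was detected. Two lanes with no migrating protein mean she must check expression, the spin and the transfer.

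Why would heat reveal a smear? It probably breaks up enormous assemblies, but that is unproven, and observations are few. Nor does surviving detergent prove amyloid structure. She should look in cells for assemblies that take up thioflavin T and also withstand ten minutes of 10% 1,6-hexanediol with a permeabilizer, since gel-like condensates can pass the hexanediol test too.

Then she can map her characters, treating losses as provisional, because a domain that is negative in this strain might assemble in one carrying another prion.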